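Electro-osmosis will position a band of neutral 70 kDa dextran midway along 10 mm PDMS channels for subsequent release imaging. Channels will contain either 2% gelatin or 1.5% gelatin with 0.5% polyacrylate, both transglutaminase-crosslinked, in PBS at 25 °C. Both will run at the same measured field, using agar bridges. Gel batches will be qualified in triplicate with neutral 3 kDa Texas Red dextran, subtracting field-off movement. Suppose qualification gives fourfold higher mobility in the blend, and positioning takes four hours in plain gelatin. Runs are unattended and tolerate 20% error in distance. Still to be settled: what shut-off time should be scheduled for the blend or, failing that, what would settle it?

Dividing four hours by four gives one hour, and at constant speed the distance tolerance allows a true arrival time between 50 and 75 minutes. That schedule requires the fourfold ratio to carry over from tracer to cargo and to hold for the whole run.

Electrode products and heating are unlikely to upset it. Agar bridges keep pH changes away from the gel, while the same field in the same buffer should warm both channels similarly. Pressure-driven drift is covered by the field-off subtraction. Texas Red carries charged groups, but they balance, so a conjugate specified as neutral should have little electrophoretic movement of its own.

Size is harder to dismiss. A 3 kDa dextran has a hydrodynamic radius near 1.5 nm, against roughly 6 nm for the cargo, so the network can hold the cargo back more. That extra hindrance cancels from the ratio only if it is equal in both gels. The blend has a quarter less gelatin and a second polymer that can fill pores, swell the network or associate with it. Such dilute gels may sieve only modestly, but triplicates with the small tracer cannot show whether the difference fits within tolerance.

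The blend also differs from an ideal gel with fixed charges. Transglutaminase joins glutamine to lysine in gelatin and leaves polyacrylate merely entangled. Depending on chain length, the polymer responsible for the extra flow may migrate towards the anode, changing the speed as the run proceeds. Field-off subtraction would not reveal this, and a brief qualification could miss it.

One hour is therefore a plausible estimate, but too uncertain for unattended use. The shut-off should be set by time-lapse imaging of the actual 70 kDa band in fresh blend channels, in triplicate at the working field, all the way to the midpoint. The measured arrival time captures both sieving and any drift in flow, and can be scheduled provided it places all three bands within 20% of the target distance.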